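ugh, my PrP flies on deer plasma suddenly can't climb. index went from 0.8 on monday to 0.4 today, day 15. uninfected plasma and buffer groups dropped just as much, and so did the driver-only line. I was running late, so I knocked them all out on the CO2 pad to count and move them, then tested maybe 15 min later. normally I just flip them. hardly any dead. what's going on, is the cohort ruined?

It's almost certainly the CO2, and the cohort is very probably fine. Flies can be up and walking within minutes but climb poorly for hours, sometimes longer after a long spell on the pad. An equal drop in the uninfected, buffer and driver-only groups points to shared handling, and neither prions nor PrP expression would explain it.

Put them on fresh food at their usual temperature and leave them alone for at least 24 hours, or 48 if they were under for more than about five to ten minutes. If any are still groggy, lay the vials on their sides so they don't get stuck. Then flip them without gas and retest at your usual time of day, with the same 15 to 30 minutes to settle in the test vials, or whatever you normally allow. If the controls are back near 0.8, carry on. A partial recovery just calls for another couple of days, since the pad also dries and chills them.

If everything is still low after that, look for something else they share. Running late may have pushed the test into their midday lull, and a cool room or damp test tubes will also lower scores. After those, check the incubator log and whether the food batch changed. Testing spare flies of similar age that missed the gas will help, because poor climbing in those too implicates the conditions. Even with a small lasting deficit, you can still compare groups with their concurrent controls, since all were gassed, and confirm any subtle effect in your next cohort.

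Keep today's numbers in your records, but exclude the time point for every group, noting the reason and roughly how long they were under. Log the retest under its real age. Next time you're rushed, film the climb and count from the video, or do any CO2 work after the test.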